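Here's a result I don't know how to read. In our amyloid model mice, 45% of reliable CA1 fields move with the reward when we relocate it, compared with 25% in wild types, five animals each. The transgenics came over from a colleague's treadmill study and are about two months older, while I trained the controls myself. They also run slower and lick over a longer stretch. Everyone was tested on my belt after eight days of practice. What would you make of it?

I wouldn't attribute this to amyloid yet, because genotype is completely confounded with training history and age. I'd consider these explanations, in order:

1. Previous training is my best bet. Your belt is probably the transgenics' second environment but the controls' first. CA1 can favour reward-referenced coding on a second belt with the same task even once it is familiar, so eight days of practice may not equalise the groups. This doesn't happen in every setup, so check it by retesting your controls after eight days on a second belt. Ask your colleague for the task, days trained, cue layouts and any reward shifts.
2. Behaviour could inflate the count, since activity tied to slowing and licking moves with the reward. Compare speed-matched laps and exclude the same zone in both groups, wide enough to cover the transgenics' licking. A difference that persists far from the reward is harder to explain this way.
3. The denominator may differ. Losing reliable belt-anchored fields raises the reward percentage without adding any reward cells, so express each class as a fraction of all detected cells. Such a loss could be a real phenotype, and would fit the less precise licking.
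4. Age probably matters least in itself, although two months can change pathology considerably in a fast-progressing model.

Get the training records and do those reanalyses first. Plot one value per mouse and test at that level, since your sample is five per group.

The deciding experiment uses naive transgenics and wild-type littermates of the same age, trained together blind to genotype and tested on their first relocation on their first belt. I'd plan on roughly eight per group, adjusted for your variance. If your colleague has wild types from the same study, test those now with your eight-day protocol. A result near 45% would point to history or age, while one near 25% would make genotype more credible.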